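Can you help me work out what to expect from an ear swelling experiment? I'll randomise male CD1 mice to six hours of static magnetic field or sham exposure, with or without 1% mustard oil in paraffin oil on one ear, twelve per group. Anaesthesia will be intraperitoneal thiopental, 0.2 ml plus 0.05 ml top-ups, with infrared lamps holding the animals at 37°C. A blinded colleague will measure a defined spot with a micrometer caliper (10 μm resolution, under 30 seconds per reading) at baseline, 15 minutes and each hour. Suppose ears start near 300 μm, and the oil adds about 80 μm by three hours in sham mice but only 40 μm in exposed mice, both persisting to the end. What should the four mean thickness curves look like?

Each reading combines the starting thickness, any oil-induced oedema and any change caused by the procedure. The question is whether that last term could rival the 40 μm difference between treated groups.

Six hours of anaesthesia under lamps could shift thickness, since warming dilates ear vessels while fluid loss and reduced blood pressure act in the opposite direction. However, a mouse ear is mostly skin and cartilage, and a change in blood volume adds little without plasma leakage. Holding the animals at 37°C also limits temperature swings. A rough estimate for drift is 10 μm or less, whereas obscuring the response would take several tens of micrometres. Drift shared by all groups would also leave their differences intact, and the oil-free groups would reveal it.

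The caliper could squeeze fluid from a swollen spot or irritate it. Eight brief readings, mostly an hour apart, leave ample time for fluid to return, and gentle contact is unlikely to provoke much inflammation. Any compression should be small and would not plausibly produce a twofold difference in swelling. The 10 μm resolution is adequate for group means separated by four to eight divisions.

The expected picture is therefore two rising curves above two nearly flat ones. The oil-free sham and oil-free exposed groups should overlap near 300 μm throughout. The oil-treated sham group should start near 300 μm, probably show some swelling by 15 minutes, reach about 380 μm at three hours and stay there until six hours. The oil-treated exposed group should rise to about 340 μm and likewise level off. From three hours onward, the treated curves should remain about 40 μm apart, corresponding to 50% less swelling with the field, although total thickness is only about 11% lower.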